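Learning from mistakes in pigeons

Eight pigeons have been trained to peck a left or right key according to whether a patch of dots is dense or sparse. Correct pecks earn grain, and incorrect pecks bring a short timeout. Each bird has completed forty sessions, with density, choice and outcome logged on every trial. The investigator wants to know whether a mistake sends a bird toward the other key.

Begin by separating attentive from inattentive trials. A skilled bird rarely errs, so spells of pecking one key regardless of the display supply a disproportionate share of its mistakes. Pooling can therefore show repetition even if attentive birds switch.

Fit each bird with a GLM-HMM, a hidden Markov model whose states each have logistic stimulus and bias weights. Compare one to four states on held-out sessions, using several initialisations. Engaged states have steep psychometric curves and few easy errors. Assign trials at posterior probability above 0.8, and check other cutoffs.

For engaged, disengaged and pooled trials, fit

logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k).

The predictors code rewarded and unrewarded choices k trials back in the original sequence (right +1, left −1, otherwise zero), over seven lags. Negative b_k indicates switching.

Contamination appears as positive error weights that barely decay, and repetition that grows over consecutive errors. Both should fade in engaged trials. Evidence for reversal comes from one task, and selection can itself create switching, so compare your weights with history-free, state-switching simulations analysed identically.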